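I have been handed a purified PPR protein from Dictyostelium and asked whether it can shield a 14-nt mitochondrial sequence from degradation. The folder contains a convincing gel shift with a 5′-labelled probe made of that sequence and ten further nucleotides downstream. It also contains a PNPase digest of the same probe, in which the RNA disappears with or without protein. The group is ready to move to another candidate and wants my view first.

Empty lanes like these can arise in two ways. Either the site is unoccupied, or PNPase loads on the tail and runs through the occupied site, presumably pushing the protein off. Ten nucleotides could be enough for that, and the gel shift makes me unwilling to drop this candidate.

The change that matters is to end the RNA 0–1 nt after the site, leaving a 3′ hydroxyl, so that the protein covers the end the enzyme needs. I should then expect no shorter band. I will divide the full-length signal after digestion by that in a protein-only lane.

Even partial survival will persuade me, provided it rises with protein dose, is lost when I substitute BSA, and is absent for a nonbinding RNA of similar length and composition. If nothing survives, I will gel-shift the trimmed RNA before giving up.

The tail explanation rests on little evidence, and labs disagree, so I will check it by digesting the old probe alongside. Locating the protein's edge is another job, for Dis3 and a separate tailed RNA.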